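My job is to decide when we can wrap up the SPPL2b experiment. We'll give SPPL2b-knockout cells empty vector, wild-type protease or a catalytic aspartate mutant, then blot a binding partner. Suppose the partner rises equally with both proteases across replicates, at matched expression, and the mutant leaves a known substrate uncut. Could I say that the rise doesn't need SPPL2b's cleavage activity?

I'd hesitate if the mutant lost the effect. Aspartate substitutions can weaken binding along with stopping catalysis, as with SPPL2c and Frey, and then I'd want an inactive mutant with its aspartates preserved. Here, though, the rise would persist without cleavage. The substrate blot would establish inactivity, and the knockout leaves no native SPPL2b to do the cutting. Another mutant wouldn't alter that logic. Given this outcome, I'll write that SPPL2b's cleavage activity is unnecessary for the increase and close the experiment.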